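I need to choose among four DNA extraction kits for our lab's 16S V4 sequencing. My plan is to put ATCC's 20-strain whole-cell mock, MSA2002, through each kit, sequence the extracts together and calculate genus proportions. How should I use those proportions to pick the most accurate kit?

Most people would pick the closest match to the expected profile, but that could discard good kits. At least one MSA2002 lot gives excess *Bacillus* across extraction methods, sometimes over 30% of reads where about 6% is expected. Those same methods recover the ZymoBiomics whole-cell mock reasonably well.

Extract both mocks in duplicate with all four kits, and compare each with its own expected profile. Treat the ranking as provisional, since nobody knows which mock better predicts real specimens. Use both unless every kit severely distorts one in the same way. In that case, report the distortion and choose on the other.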